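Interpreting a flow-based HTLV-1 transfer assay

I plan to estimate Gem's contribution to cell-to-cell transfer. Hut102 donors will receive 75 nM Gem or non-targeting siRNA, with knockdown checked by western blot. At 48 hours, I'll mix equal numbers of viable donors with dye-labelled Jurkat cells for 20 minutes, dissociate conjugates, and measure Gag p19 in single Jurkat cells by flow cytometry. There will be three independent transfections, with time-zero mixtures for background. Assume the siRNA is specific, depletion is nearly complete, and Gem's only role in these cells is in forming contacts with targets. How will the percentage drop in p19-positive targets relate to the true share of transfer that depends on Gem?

The percentage drop measures Gem's share if both donor populations offer the same amount of virus and if positive targets accumulate in proportion to transfer. The first concern is that siRNA treatment might reduce virus production or release, imitating a contact defect. Production would have to fall by a sizeable fraction of the observed drop to matter. Here, the siRNA is specific and Gem acts only in contact formation, which removes that route. Effects of the delivery procedure and the RNA dose are shared with the non-targeting control, and equal viable donor numbers account for cell loss.

The labelling and dissociation steps could also create false positives. A donor left attached to a Jurkat cell, or one that has picked up dye, would appear as a strongly p19-positive target. However, dye transfer from washed cells should be slight in 20 minutes, and dissociation followed by singlet gating removes most conjugates. Survivors should stand out by their scatter and donor-level p19. The time-zero mixtures capture nonspecific staining and virus picked up during processing, while washing the donors before mixing leaves little free virus to bind in so short an incubation.

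Finally, a target counts only once, however many contacts it makes, so saturation could understate the effect. As a rough illustration with random encounters, halving transfer from a starting point of 20% positive targets gives 10.6%, a drop of 47% rather than 50%. Serious compression would require most targets to become positive, which is unlikely in 20 minutes at equal cell numbers.

The background-corrected percentage drop should therefore approximate the true Gem-dependent share, with at most a slight underestimate from residual Gem and repeated contacts. It is calculated as 100 × (1 − knockdown/control), after subtracting each condition's time-zero value. The result describes p19 transfer during this interval, which need not equal productive infection.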